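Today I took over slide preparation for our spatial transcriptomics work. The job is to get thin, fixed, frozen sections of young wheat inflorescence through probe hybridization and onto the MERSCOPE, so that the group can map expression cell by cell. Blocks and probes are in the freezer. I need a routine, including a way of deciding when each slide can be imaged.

My instinct is to wait until the tissue disappears, but why would it? Nothing in the clearing mix is meant to digest cell walls. Good slides could sit there indefinitely. I need a timed digestion and a test of whether signal will show above background.

That means looking at autofluorescence three times, always at 10× in the DAPI channel with the same illumination. Two looks come before hybridization, on either side of 3–8 hours of photobleaching in 70% ethanol. The last comes before staining on run day, when a bright slide earns 3 hours more.

Between those, I will hybridize, embed and clear with proteinase K at 47 °C for a single day. Slides can then wait one to four days at 37 °C in the buffer alone. Seeing tissue is no reason to add enzyme again.

After DAPI and PolyT, I will accept well-stained slides whose nuclei show clearly over a lowered background. I have no validated number for that, so I will cut spares and match saved images to how each run decodes.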